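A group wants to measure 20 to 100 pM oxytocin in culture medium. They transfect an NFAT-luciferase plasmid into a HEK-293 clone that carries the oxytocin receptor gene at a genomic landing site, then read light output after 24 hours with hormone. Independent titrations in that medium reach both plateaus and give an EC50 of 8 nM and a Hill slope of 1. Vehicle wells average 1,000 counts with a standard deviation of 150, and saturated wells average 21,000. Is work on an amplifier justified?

Start with what a well reports, which is the sum of the light from its cells. Each cell's response depends on how much receptor it makes. When the receptor arrives by transient co-transfection, copy numbers differ enormously, and this is probably why the summed curve can show far poorer sensitivity than a stable line would. In that case, one integrates the receptor and measures again before judging the design.

Here every cell inherits the same integrated receptor gene. Only the reporter is transfected, which is an acceptable format for judging sensitivity. The measured curve can therefore be used directly.

1. Write the signal at concentration c as Y = Bottom + (Top − Bottom) × f, where f = 1/(1 + (EC50/c)^h). Both plateaus were reached and the runs agree, so these parameters are usable.

2. Set the detection threshold at the vehicle mean plus three standard deviations. This is 1,000 + 3 × 150 = 1,450 counts.

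3. Express that threshold as a fraction of the response range. With Bottom at the vehicle mean, f = 450/20,000 = 0.0225.

4. Rearrange the curve to get c = EC50 × (f/(1 − f))^(1/h). The detection limit is 8 nM × 0.0225/0.9775, or about 180 pM.

5. Evaluate the target range. At 20 pM the predicted signal is about 1,050 counts, and at 100 pM it is about 1,250. Both fall below the threshold.

The sensor misses the bottom of the required range by about ninefold, and it does so with a stably expressed receptor in cloned cells. Work on an amplifier is justified. Judge the amplified version by the same calculation, since multiplying signal and background noise equally would gain nothing, and confirm that medium spiked with 20 to 100 pM oxytocin gives graded responses.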